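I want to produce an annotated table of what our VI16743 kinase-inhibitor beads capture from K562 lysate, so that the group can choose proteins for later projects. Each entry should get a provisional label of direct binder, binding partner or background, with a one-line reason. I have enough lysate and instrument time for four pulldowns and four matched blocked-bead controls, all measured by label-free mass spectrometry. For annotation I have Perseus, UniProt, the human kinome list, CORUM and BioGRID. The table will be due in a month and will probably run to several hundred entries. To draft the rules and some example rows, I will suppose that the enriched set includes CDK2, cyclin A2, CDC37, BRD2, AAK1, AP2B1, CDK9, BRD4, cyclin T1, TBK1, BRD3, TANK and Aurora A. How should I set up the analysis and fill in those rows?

Four pulldowns against four controls should separate compound-dependent capture from bead background. Strong binders may be missing from every control, but requiring three valid values in either group and imputing low control values will keep them. Whole complexes will enrich together, so the labels must come from annotation. Free-compound competition would not settle them either, since partners leave with their binders.

The obvious rule is that kinases bind directly and their known interactors ride along. That works for most of my examples, but it relies on the compound binding only kinase sites. BRD2, BRD3 and BRD4 are where I doubt this. Some kinase-inhibitor scaffolds fit the acetyl-lysine pocket of bromodomains, so these proteins could be captured in their own right. BioGRID would tempt me to file BRD4 under CDK9 and cyclin T1, which explains BRD2 and BRD3 less well. The kinome list might instead call all three direct as atypical kinases, sending a later project after the wrong site. I cannot establish bromodomain binding from these data, but the shared domain makes it my best guess.

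I will run the eight samples as planned, calling enrichment in Perseus at 5% FDR and at least fourfold, and labeling the rest background. Before assigning partners from CORUM or BioGRID, I will check UniProt domains for a plausible ligand pocket, especially where relatives enrich together. CDK2, CDK9, AAK1, TBK1 and Aurora A will read "direct binder, enriched kinase with an ATP site." Cyclin A2, cyclin T1, AP2B1 and TANK will read "binding partner," through CDK2, CDK9, AAK1 and TBK1 respectively, and CDC37 will read "binding partner, co-chaperone of captured kinases." BRD2, BRD3 and BRD4 will read "direct binder, low confidence, possibly through bromodomains," with BRD4's reason adding that capture through CDK9 and cyclin T1 remains possible.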